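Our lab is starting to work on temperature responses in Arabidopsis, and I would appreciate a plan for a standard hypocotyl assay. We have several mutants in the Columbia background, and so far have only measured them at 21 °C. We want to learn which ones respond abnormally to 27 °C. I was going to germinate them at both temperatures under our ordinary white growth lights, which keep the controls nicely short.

Light that keeps controls short can also suppress the warm response, through CRY1. Even 40 μmol m⁻² s⁻¹ can halve it in young seedlings. Measure your intensity, check the timer, and adopt one complete regime:

- For immediate warming in long days or continuous light, grow for four days at about 10.
- To use 100 in those photoperiods, give everything four days at 21 °C, then warm half for four days. Skipping the cool stage leaves very little response.
- With eight-hour days, seven days at about 150 can give a strong response from germination.

These are starting points with limited support, so first run wild type and cry1 at several intensities, in both short and long days. If only cry1 responds well in long days, dim the lamps or add the cool stage. Do not expect cry1 always to lead, since its percent response tends to trail wild type's in the first two regimes.

Then score at least 30 seedlings per group in three biological replicates. Report mean lengths, the warm gain as a percentage of cool length, and each mutant's percentage divided by wild type's.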